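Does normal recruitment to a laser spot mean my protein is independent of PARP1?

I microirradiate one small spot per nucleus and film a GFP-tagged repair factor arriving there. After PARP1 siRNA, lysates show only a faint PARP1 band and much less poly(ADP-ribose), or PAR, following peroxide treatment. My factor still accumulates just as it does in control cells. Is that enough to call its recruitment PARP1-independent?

You first need to see what happened to PARP1 inside the spot. Your blots describe whole cells, whereas a tiny damaged region can draw on all the enzyme left in the nucleus. It may still make enough PAR to recruit your factor.

Irradiate knockdown and identically transfected non-targeting cells with the same settings, and confirm comparable damage. Fix undamaged cells and a series covering your whole movie, choosing times from the control kinetics. Include late points, since depletion may only postpone the response. Stain for endogenous PARP1 and PAR, with antibody background controls and fixed acquisition settings.

At each time, subtract the surrounding nuclear intensity from the spot intensity. Divide the knockdown value by the control value wherever the control clearly exceeds background.

If PARP1 and PAR still appear, report that your factor's recruitment was unchanged at this depletion and that dependence is unresolved. Then repeat the imaging and local staining in a knockout. Independence is supported when your factor arrives normally while PARP1 function at the spot is demonstrably suppressed.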